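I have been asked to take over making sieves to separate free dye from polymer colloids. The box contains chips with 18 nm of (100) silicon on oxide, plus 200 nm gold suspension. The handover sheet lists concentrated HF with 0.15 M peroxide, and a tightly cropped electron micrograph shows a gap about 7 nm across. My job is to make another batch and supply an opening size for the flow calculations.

What catches my eye is 0.15 M peroxide on a film only 18 nm thick. Under those conditions, big gold particles can wander laterally above the oxide, however HF-rich the bath looks by wafer standards. That 7 nm gap could be the width of a cut a micrometer long, which would wreck any flow estimate based on circles. I need SEM views spanning several micrometers.

For the new batch, reducing oxidant matters most. I'll aim for 20 mM with HF at 19 M, which means fresh water, 49% HF and 30% H2O2 in volumes of 160:320:1. I'll shield the backside oxide and give each chip a 10–20 µL drop for roughly a minute. This acid can kill through skin, so full HF procedures apply.

I shouldn't assume the recipe transfers perfectly, since its basis is qualitative and our doping may differ. On my first chip I want circular undercuts, around 200–300 nm across, under differential interference contrast. If slits persist, I'll try 10 mM at the same HF. Once the shape is right, I'll get diameters by TEM.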